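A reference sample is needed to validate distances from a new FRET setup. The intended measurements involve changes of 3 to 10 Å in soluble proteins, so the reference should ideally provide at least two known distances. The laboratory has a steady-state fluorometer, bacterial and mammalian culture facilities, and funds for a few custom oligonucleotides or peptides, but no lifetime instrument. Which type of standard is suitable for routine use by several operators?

Use a set of dye-labeled DNA duplexes. They have predictable geometry, store well, and can be prepared reproducibly by any operator. Order one donor strand of about 40 bases, two or three complementary strands with the acceptor at different positions, and unlabeled versions of both, with HPLC purification. Separations of about 15, 18 and 23 base pairs suit a Förster radius of 50 to 65 Å. The Hellenkamp benchmark duplexes are worth copying because they have known efficiencies.

Use your protein dye pair if possible, attached internally through flexible linkers, since terminal dyes can stack on the helix. Calculate expected distances with accessible-volume modeling, because linkers and helical twist matter at 3 Å.

Anneal in buffer containing 100 mM NaCl by cooling slowly from 90 °C, check on a native gel, and freeze single-use aliquots. Measure at about 100 nM alongside donor-only and acceptor-only duplexes. Calculate efficiency from both donor quenching and sensitized acceptor emission, neither of which needs lifetimes. Disagreement usually indicates incomplete labeling, incomplete annealing or concentration errors. Expect absolute distances to be good to about 5 Å, with differences more precise.

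Doubly labeled maltose-binding protein, with and without maltose, is a useful second check on detecting small protein movements, but varies more between batches. Express it in bacteria, since from mammalian cells it can stay closed despite extensive washing, probably holding a host ligand. If you need mammalian expression, weaken the pocket with W340A and use 10 mM maltose to close it. Either way, confirm a saturable maltose response of roughly the predicted size before assigning the open distance. Polyproline is less suitable because cis isomers broaden its distances.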